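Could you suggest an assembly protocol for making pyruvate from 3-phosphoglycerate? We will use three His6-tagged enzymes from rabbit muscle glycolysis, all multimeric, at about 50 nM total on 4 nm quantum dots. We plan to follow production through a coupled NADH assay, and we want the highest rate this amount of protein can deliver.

Try pathway order, since premixing may lose flux. Add a third of the dots to buffer, then the mutase, mix gently and wait 10 minutes. Repeat with fresh dots for enolase, then pyruvate kinase. Incubate in darkness for at least 3 hours at 4 °C.

For E. coli glycolytic enzymes, ordering beats premixing on nanoplatelets, and portioning helps on dots like yours. Your enzymes differ, as do results between labs, so make three independent preparations alongside three matched premixes. Adopt the ordered protocol if its advantage exceeds the variation between preparations.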